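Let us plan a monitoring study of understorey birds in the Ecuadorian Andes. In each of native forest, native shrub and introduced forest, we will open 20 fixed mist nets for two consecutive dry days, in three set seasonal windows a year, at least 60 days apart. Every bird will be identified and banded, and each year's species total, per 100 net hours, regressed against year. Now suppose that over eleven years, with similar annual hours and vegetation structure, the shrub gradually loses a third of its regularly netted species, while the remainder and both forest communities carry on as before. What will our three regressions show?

Let's put rough numbers on the board. Twenty nets, six days and about eight hours a day give us around 1,000 net hours per habitat each year, perhaps yielding a few hundred captures.

Our first concern is that species totals saturate with effort. Doubling the hours adds relatively few species, so dividing by hours makes heavily sampled years look poorer. To imitate or hide this loss, however, effort would need to drift by several tens of percent. Our annual hours are similar, so we are dividing by nearly a constant.

Could birds learn to avoid the nets? Catches often drop on the second day, but that pattern repeats each visit, and gaps of at least 60 days allow avoidance to fade. It would have to build over years enough to erase whole species from our lists, which is unlikely.

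Could chance captures of rare species bury the signal? Suppose the shrub yields 30 regular species and ten occasional ones. Losing ten regulars takes us from 40 to 30, or about one species a year. With annual scatter of roughly three species, the slope's standard error over eleven years is about 0.3, comfortably smaller than the decline. Nets don't fill up at these capture rates, so the missing birds won't be replaced by extra captures of rarities.

We should therefore see a clear negative slope for shrub, roughly four falling to three species per 100 net hours in our example, and approximately flat lines for both forests. The shrub's proportional fall will be somewhat under a third because occasional species still contribute.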